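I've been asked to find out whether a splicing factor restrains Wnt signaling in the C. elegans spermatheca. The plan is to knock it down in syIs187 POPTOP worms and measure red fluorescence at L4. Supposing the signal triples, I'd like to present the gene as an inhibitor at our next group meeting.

Tripling wouldn't justify that. In this tissue, warmed mutants of LIT-1, an activator, can also glow two or three times brighter than normal. Labs don't all see the same thing, so I'll check our reporter's direction in stage-matched lit-1 mutants and wild type, giving both 48 hours at 15°C and then 24 at 23°C, with unshifted plates alongside. For the knockdown itself, I need gonadal GFP::POP-1 images and seam cell counts as indirect evidence on fate. Until those agree, my slide will say only what happens to the reporter.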